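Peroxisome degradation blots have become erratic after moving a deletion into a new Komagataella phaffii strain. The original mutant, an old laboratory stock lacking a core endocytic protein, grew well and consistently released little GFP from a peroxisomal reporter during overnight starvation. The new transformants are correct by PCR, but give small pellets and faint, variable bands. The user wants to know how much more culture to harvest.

This pattern can arise when passaging selects a suppressor that restores an old stock's fitness while leaving its degradation defect. New deletions lack that protection and may die overnight, so harvesting more only collects more dead cells.

The explanation is borrowed from Saccharomyces, so test it. Compare both mutants with the parent at normal and high temperatures, and stain for death throughout starvation. If the new cells die, use an inducible degron, verify depletion, and score Atg11 recruitment to peroxisomes within the first few hours. Measure degradation itself in milder mutants.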